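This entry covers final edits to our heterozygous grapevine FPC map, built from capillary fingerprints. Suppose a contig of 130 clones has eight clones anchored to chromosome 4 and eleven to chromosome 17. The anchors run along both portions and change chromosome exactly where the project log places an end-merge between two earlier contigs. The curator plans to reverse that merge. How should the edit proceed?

Reverse the merge as planned. Merge audits fall short when a grapevine chimera forms during the initial build or early DQing, and such joins usually withstand 1e-60 as well. Here the chromosome changes precisely at the merge, which identifies the faulty operation.

1. Save a copy of the project and note the anchors flanking the junction, so that someone else can retrace the decision.
2. Undo the end-merge. Both sides comfortably exceed the minimum of two anchored clones per chromosome, so no stricter rebuild is needed to justify this.
3. Confirm that each restored contig maps to one region, because independent anchors are the test of a successful repair.
4. Leave questionable (Q) clone counts out of this edit. Their predictive value varies between labs, and they should order a wider inspection only after you have checked that our contigs with at least 20% Q clones are more often chimeric than low-Q contigs of like size and anchor count.
5. Record the pair as a rejected merge so that nobody rejoins it, and file the two contigs under chromosomes 4 and 17.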